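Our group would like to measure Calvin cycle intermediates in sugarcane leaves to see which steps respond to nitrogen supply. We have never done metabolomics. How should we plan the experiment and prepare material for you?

Start with a small pilot and put most of your effort into freezing the leaves in the light. Calvin cycle intermediates turn over in seconds or less, so shading during harvest can outweigh the nitrogen effect. I can't receive samples, so first find a facility offering targeted LC-MS/MS of sugar phosphates. Ask whether it can quantify RuBP, 3PGA, DHAP, FBP, F6P, SBP, S7P and pentose phosphates, and which isomers it separates.

I'd grow one cultivar at three nitrogen levels, perhaps 1, 4 and 12 mM in sand culture, with other nutrients constant and six to eight pots per treatment in randomised blocks. After six to eight weeks, sample the middle of the top visible dewlap leaf, avoiding the midrib. Field plots are better for agronomic questions, but noisier.

Harvest block by block within a two-hour window, after 20 to 30 minutes at steady light, around 1,500 µmol photons per square metre per second. Clamp the attached, illuminated leaf with metal tongs cooled in liquid nitrogen. Measure gas exchange beforehand, and save adjacent tissue for nitrogen, chlorophyll and enzyme assays.

Collect about 200 mg per plant and record its area, since nitrogen changes both chlorophyll and protein, making them misleading as sole denominators. Grind under liquid nitrogen, weigh 20 to 50 mg aliquots into precooled tubes as the facility specifies, and store at −80 °C. Never let the powder thaw. Ship on dry ice with a sample sheet, keeping a duplicate set.

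Send about six pilot samples from the nitrogen extremes to check detection and spike recovery. Request malate, aspartate, pyruvate and PEP as well, because sugarcane's C4 pump may also respond. Shifts in ratios such as SBP:S7P and RuBP:3PGA will suggest which steps change, and enzyme activities in your spare tissue can then test those leads.

Check that your conclusions hold without SBP. In maize, and possibly sugarcane, much of its signal comes from outside the cycle, which standards won't reveal. If you need SBP:S7P, ask the facility about a one-hour 13CO2 time course at both nitrogen extremes, and count only the fraction of each pool that labels.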